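A rule learned on one class of things makes other classes seem more like it than they are.

All-DNA rules for one strand displacing another overestimate the speed about tenfold or more when the partner is peptide nucleic acid, a synthetic mimic. Probably its stronger pairs resist breaking, while warmth loosens the incoming strand's foothold.

Likewise, broth-based intuition says that clear agar around a swimming Bradyrhizobium colony holds few bacteria, yet it can hold millions per millilitre. Possibly thin, hazy agar conceals cells, and some swim ahead.

**Exercise.**

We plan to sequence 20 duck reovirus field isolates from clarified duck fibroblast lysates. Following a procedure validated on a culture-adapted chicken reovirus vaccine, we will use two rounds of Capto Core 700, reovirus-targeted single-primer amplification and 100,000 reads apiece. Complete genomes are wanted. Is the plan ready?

**Solution.** The vaccine supplies the expectation, as DNA and broth did, and may owe its good showing to high titer. We should suspect that our isolates will fall short, leaving segments missing.

Chicken-cell field isolates typically yield 1–5% viral reads by this route, and usually over 50% once host rRNA is depleted before reverse transcription. So add that step first: hybridize probes matching duck 18S, 28S and mitochondrial RNAs, apply RNase H and then DNase I, and bead-purify. Because the gain in duck cells is unconfirmed, sequence three isolates with and without depletion, and set the allocation from their viral shares.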